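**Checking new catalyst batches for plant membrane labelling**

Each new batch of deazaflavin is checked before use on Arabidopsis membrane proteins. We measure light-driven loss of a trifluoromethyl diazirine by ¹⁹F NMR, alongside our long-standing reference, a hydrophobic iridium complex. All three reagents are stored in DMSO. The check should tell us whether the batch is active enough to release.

The customary shortcut is to use the reference's solvent, 1:1 DMSO/water, throughout, but this can fail a good batch. Under the lamp, deazaflavin oxidises DMSO to dimethyl sulfone and thereby decays faster.

1. **Assay deazaflavin in buffer.** Combine 980 µL of phosphate-buffered saline with 10 µL of 10 mM diazirine and 10 µL of 1 mM catalyst. This matters most, as it limits DMSO to a tolerated 2%. No upper limit is established, so compare before using more.
2. Keep the reference in 1:1 DMSO/water at matching concentrations, because it needs the cosolvent.
3. Bubble argon through sealed vials for 10 minutes, since oxygen competes for the excited catalyst.
4. Expose at 450 nm for 1, 2, 5 and 15 minutes, because a finished reaction conceals a slow batch.
5. Add 100 µM 4-(trifluoromethyl)benzoic acid to make spectra comparable. Report conversion as 100 × (1 − R/R₀), using the diazirine-to-standard ratios of lit (R) and dark (R₀) samples.
6. Before rejecting a batch, check for lost catalyst absorbance and a sulfone proton signal near 3.1 ppm. Together, these suggest solvent-driven decay.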